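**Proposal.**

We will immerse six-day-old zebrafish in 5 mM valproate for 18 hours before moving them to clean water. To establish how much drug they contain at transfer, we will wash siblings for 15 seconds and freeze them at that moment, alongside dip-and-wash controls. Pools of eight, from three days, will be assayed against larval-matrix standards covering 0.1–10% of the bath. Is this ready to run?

**Review.** Most readers would query drug clinging to the skin, but the dip-and-wash controls account for that. I paused instead over the single collection after a long treatment, since organisms can shed much of an early load before anyone measures it. Valproate in these larvae can reach about 2.5% of a constant bath at one hour, then sink below 1% overnight, for reasons not yet established. Laboratories differ on this, and anyone claiming a plateau or a maximum should check with a time course.

However, a missed peak matters only when the endpoint is used to describe earlier exposure. You ask what the larvae contain at transfer, and you sample at exactly that moment. Whatever rise and fall precedes it, the measurement answers your question, and your standards cover the low level expected. Run it as written, and report the result as whole-body concentration at transfer.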